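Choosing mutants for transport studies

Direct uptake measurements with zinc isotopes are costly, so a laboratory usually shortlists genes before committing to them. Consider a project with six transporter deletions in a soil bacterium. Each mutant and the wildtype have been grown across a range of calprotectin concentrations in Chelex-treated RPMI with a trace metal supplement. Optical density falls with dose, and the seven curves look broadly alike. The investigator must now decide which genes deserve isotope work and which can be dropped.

A shortlist is meaningful only if zinc was the metal limiting growth. Calprotectin also sequesters manganese, and when both are scarce, even cells with intact zinc transport grow poorly. Similar curves therefore cannot exclude a candidate. Before dropping any gene, repeat the principal dose series with excess manganese and no added zinc.

1. Supplement Chelex-treated RPMI with 0.1 mM CaCl₂, 1 mM MgSO₄ and 10 µM FeSO₄. Include MnCl₂ to give 25 µM in the finished wells.

2. Verify the excess. Calprotectin in µg/mL divided by 24 gives its manganese capacity in µM, which is about 17 µM at 400 µg/mL.

3. Combine four volumes of medium with one of calprotectin in 20 mM Tris (pH 7.5), 100 mM NaCl, 10 mM β-mercaptoethanol and 3 mM CaCl₂. Span 0–400 µg/mL. The calcium promotes tight metal binding.

4. Dilute overnight cultures 1:20 in unsupplemented Chelex-treated RPMI, incubate for one hour, and inoculate wells at 1:50.

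5. Include control series with neither metal, 25 µM zinc alone, and both metals. Zinc rescue proves little by itself, because surplus zinc also occupies the protein's manganese site.

6. Examine the raw curves, then express growth at 10–12 hours relative to the same strain and medium without calprotectin. Quote an IC50 only from a converged fit. Supply minimal zinc only if a strain cannot grow in the manganese-supplemented medium even without calprotectin.

7. Advance mutants that fall behind with manganese alone and recover with zinc. Confirm them in rich medium with about 10–25 µM TPEN, using zinc rescue and complementation.

This design has limited support, and experience across laboratories is mixed. The minimum effective manganese concentration is unknown, so test doses, timing and tolerance in the organism at hand. The resulting curves do not measure manganese uptake or calprotectin's overall potency.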